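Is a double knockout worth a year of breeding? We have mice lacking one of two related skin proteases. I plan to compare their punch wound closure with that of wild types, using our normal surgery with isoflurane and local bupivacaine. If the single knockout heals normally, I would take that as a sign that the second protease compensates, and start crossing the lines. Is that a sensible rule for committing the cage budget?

Your rule depends on normal healing being real, so change the surgery first. Injecting bupivacaine at the wound slows early closure in mice and can make different genotypes look alike, even with everyone dosed equally. For transglutaminase 2 knockouts on a 129 background, the hidden gap can be about a fifth of the starting wound area. Your protease lies outside that evidence, but allow for the same possibility before spending a year on it.

Use sterile 0.9% saline at the site, keep the general anaesthetic, and ask your vet for a pain relief plan shared by both groups. Operate on matched knockouts and controls together. Take daily fixed-distance photographs, score them blind and normalise to day 0. Test area under the curve for days 0–5 apart from the whole curve.

Labs get mixed results with bupivacaine, so also randomise some wild types to drug or saline. An early lag with the drug would tell you to keep it out of the double knockout work too.

Hold the cross until you have the bupivacaine-free comparison. Put the budget into the single knockout if an early gap appears, and otherwise breed the double to test compensation.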